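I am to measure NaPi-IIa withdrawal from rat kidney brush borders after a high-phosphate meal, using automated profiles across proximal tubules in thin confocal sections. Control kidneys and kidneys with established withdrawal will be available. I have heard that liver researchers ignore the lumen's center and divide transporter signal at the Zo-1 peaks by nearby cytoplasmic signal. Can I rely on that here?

The usual first choice would be luminal signal over total. For Bsep in ligated rat liver, that discriminates poorly, and junction/cytoplasm does much better on top-ranked automatic profiles. A tubule is far wider than a canaliculus, though, so for me the junction ratio is only a candidate.

I'll rank profiles by Zo-1 symmetry and valley depth, keeping 20–30 per image. In a few control and known-withdrawal animals, I'll calculate junction/cytoplasm first, then center/cytoplasm and whole-profile variance on those same profiles. Whichever separates them best without splitting the controls will be my endpoint for the meal experiment.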